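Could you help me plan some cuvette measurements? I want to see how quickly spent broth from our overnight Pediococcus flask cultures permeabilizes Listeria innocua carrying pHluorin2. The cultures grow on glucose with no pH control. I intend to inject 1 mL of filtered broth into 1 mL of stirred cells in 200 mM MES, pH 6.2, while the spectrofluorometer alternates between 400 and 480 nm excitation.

Titrate the broth to pH 6.2 with NaOH before injecting it. Acidic broth rich in lactate can suppress fluorescence and flatten both excitation peaks despite your buffer, making either a falling or a steady ratio misleading.

Next, add 440 nm to each excitation cycle, keeping emission at 520 nm. Interpret only time points where 2 × F440 is less than F400 + F480. If a trace fails, measure the cuvette's pH and repeat it.

How commonly this happens is unsettled, so begin by scanning cells in untreated and titrated broth.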